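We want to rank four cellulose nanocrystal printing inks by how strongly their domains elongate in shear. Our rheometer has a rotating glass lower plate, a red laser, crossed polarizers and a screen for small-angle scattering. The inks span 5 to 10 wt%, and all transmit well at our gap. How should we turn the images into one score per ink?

Multiple scattering is the obvious worry, but good transmission makes it unlikely to dominate. I would think first about the moving hardware in your light path. A detector records everything along that path, and a score will count the apparatus's contribution too, in amounts that change as the apparatus moves.

You would naturally score intensity perpendicular to flow, where elongated domains scatter. As it happens, glass fixtures or optics can put narrow streaks in just that direction, even through crossed polarizers. They would flatter your faintest ink most and could reorder the ranking. How often instruments do this is unknown, so test yours.

Before loading, photograph the screen at several lower-plate rotations, with the beam position, polarizers, exposure and gain you will use for the inks. One clean image vouches for only one patch of glass. If you find streaks, clean the optics and repeat. Choose mask sectors wide enough to cover what remains, apply them identically to all four inks, and treat those pixels as missing. Then score the variation of intensity with azimuth in one fixed q band that clears the beam stop. If the mask covers the peak you need, report that score as unresolved.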